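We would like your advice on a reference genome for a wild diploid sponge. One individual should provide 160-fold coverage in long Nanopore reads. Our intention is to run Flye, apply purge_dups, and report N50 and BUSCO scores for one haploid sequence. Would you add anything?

Should many allelic contigs remain, discard the flagged contigs' reads and reassemble from scratch, since purging rebuilds nothing. Repeat until none are flagged. This clears them in compact tunicate genomes, typically with early contiguity gains, but has never been weighed against re-purging and joining. Preservation of sponge sequence is not assured, so reject rounds that lose appreciable completeness or show unspanned joins or newly doubled depth when all reads are mapped. Choose whichever remaining round best combines long contigs and few duplicated BUSCOs, and use it if it improves on your re-purged draft.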